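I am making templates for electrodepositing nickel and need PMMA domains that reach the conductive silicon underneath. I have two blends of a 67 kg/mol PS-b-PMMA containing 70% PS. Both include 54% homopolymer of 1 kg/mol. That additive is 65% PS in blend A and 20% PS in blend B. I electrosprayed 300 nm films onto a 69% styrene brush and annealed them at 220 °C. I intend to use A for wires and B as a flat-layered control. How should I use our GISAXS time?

Use it to test whether your samples have swapped roles. I expect horizontal cylinders in A and mostly vertical lamellae in B. The brush values for upright neat domains, about 70% styrene for cylinders and 55–60% for lamellae, can mislead at your loading.

Begin with composition. Total PS equals (1 − h)f + hs, with h the homopolymer mass fraction and f and s the PS fractions of copolymer and additive. A gives 0.67 and B gives 0.43. The change to lamellae falls around 0.46–0.60, so A should be cylindrical and B lamellar.

Next, consider order. Your loading is within the best range, 0.5–0.6. Disorder typically starts near 0.64, ranging from about 0.52 with pure PMMA additive to 0.7 with PS-rich additive, so B has less margin.

Then consider the substrate, which matters most. Short chains probably gather there because their ends favor a hard wall. In A, flat cylinders cover the PS-rich brush with PS, offsetting the exclusion of PMMA. In B, flat layers would exclude much more PMMA homopolymer, while upright layers admit both additives. Rapid ordering alone will not stand anything up.

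At the beamline, include lower loadings so that you can follow the primary peak q*. Expect poor, randomly oriented order below about h = 0.2. For A, a dominant in-plane peak near (√3/2)q* indicates horizontal cylinders. Do not interpret the resulting 15% rise in apparent period as swelling. For B, look for in-plane peaks at integer multiples of q*. Any ring indicates randomly oriented material, and flat lamellae may be hidden by the beamstop.

Finally, image both cross sections before plating, since hexagonal surface dots could be spheres. The evidence behind these predictions is narrow, and the enrichment has not been measured directly. If B stands all the way down, it is your candidate template, although it would produce nickel walls instead of wires.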